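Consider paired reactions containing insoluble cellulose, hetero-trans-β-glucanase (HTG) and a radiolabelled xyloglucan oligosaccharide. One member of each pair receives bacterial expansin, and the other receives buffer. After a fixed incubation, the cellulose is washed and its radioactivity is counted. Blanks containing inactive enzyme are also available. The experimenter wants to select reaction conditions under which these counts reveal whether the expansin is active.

Let B be background, H the counts HTG produces alone, and R expansin's stimulation factor. Then C₀ = B + H without expansin and C₁ = B + RH with it, giving R = (C₁ − B)/(C₀ − B).

H cancels, so maximising it need not help. At HTG's optimum, pH 5.5, R is near 1. Limited evidence puts R highest at 4.5 and intermediate at 6–6.8. Measure all four and choose the largest reproducible R with H well above background.

Cancellation requires that added protein alone leaves H unchanged. Therefore include excess bovine serum albumin in both reactions, which supplies the nonspecific protein benefit while preserving expansin's effect.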